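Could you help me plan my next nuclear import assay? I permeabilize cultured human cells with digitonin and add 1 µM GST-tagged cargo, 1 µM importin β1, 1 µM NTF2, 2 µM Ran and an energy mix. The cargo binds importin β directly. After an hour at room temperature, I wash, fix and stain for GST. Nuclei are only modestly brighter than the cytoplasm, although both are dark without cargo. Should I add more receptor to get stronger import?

Leave the receptor alone for now and add 0.01% Triton X-100 to that mix, using 1 µL of a 1% stock per 100 µL final volume. Soluble cargo should have washed away, so your cytoplasmic signal probably comes from protein stuck to cell remnants. That makes good import look poor.

You may be tempted to protect the envelope by using 0.1% BSA instead. Keep the Triton and test the envelope. This trace is below the concentration at which micelles form, and nuclei can go on importing while excluding antibodies. The BSA fallback is a full 1%, and even that may leave slightly more background.

The evidence is limited, so image unblocked, 1% BSA and Triton samples identically, scoring at least 30 cells each. On duplicates incubated for the whole hour, stain for PARP without your usual permeabilization step. Nuclei should be blank unless you open them with 0.25% Triton. Also check exclusion of a dextran near your cargo's size, and dependence on receptor and energy. Adopt the cleanest intact condition, lowering the Triton or using BSA if nuclei leak.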